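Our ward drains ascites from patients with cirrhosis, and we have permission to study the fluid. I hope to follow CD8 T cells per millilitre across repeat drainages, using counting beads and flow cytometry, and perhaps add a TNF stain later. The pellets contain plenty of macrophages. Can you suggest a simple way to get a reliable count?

Let scatter, tight singlet gates and CD3 remove the macrophages, and put CD14 in its own colour. In ascites, something like a quarter of CD8 T cells may display CD14, probably acquired from myeloid cells. A conventional CD14 dump would cut your count unevenly and discard strong cytokine producers.

Block Fc receptors, count every live CD3-positive CD8 lymphocyte against the beads, and only afterwards score CD14 using a fluorescence-minus-one control. Evidence on this subset's abundance is limited and varies between labs, so determine its share in each fresh drainage.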